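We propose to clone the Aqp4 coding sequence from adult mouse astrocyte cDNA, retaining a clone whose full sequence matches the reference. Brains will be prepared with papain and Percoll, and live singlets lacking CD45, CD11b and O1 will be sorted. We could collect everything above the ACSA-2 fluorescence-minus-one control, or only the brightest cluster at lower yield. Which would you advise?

Polymerase errors would be most reviewers' first objection, but full sequencing takes care of them.

The wider gate does equate one label with one cell type, which misleads when other cells share the label and their properties are assigned to the target. Thus the astrocyte deletion line Aldh1l1-CreERT2 also acts in tongue Schwann cells, whose effects can be blamed on other glia. Here, ACSA-2-intermediate events will add neuronal and endothelial RNA, however few neurons survive, and an expression profile would call for high cells only.

You, however, will make no claim about which cell expressed what. A clone that matches the reference is the same product whichever event supplied its template, so the extra RNA cannot change your result. Use the wider gate, amplify with Aqp4-specific primers, and sequence the clones as proposed.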